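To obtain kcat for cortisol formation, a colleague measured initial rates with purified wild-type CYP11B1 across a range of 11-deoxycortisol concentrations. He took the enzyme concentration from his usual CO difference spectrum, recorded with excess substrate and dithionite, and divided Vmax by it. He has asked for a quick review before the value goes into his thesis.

Dithionite reduces only part of CYP11B1, even when substrate is saturating, so his CO measurement undercounts the enzyme. Missing half would double kcat. He should remeasure with 5 mM Cymal-5 replacing substrate, and confirm in absolute spectra that the 392 nm band gives way completely to 448 nm after dithionite and CO. Alternatively, he can saturate unreduced enzyme with 11-deoxycorticosterone, confirm a clean high-spin shift, and apply ε393 = 96 mM⁻¹ cm⁻¹. He should then divide his existing Vmax by the corrected assay concentration. Cymal-5 must stay out of activity reactions.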